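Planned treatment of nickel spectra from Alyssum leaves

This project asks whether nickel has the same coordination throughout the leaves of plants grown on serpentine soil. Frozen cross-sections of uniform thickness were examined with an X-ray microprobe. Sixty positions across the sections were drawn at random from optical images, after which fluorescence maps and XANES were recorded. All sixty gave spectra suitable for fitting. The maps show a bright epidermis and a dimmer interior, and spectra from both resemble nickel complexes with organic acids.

Every randomly drawn position gave a usable spectrum, which means that signal strength played no part in deciding what was measured. In many tissues, an operator has to search for enough counts, and even the points called background are moderately metal-rich. Their agreement with bright regions then leaves the dilute pool untested, and a bulk spectrum may show a different leading ligand. No such filtering occurred here, because the positions were fixed before mapping and none was lost. The usual comparison of bright and dim regions is valid and will proceed as follows.

First, spectra and standards will share one nickel foil calibration and one normalization. We will examine consecutive scans for beam damage and check the strongest epidermal spectra for flattening by self-absorption.

Second, each position will be assigned to epidermis or interior from its optical image. Its background-subtracted nickel counts will be tabulated and marked on the map histogram to document the sampling.

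Third, all sixty spectra will be fitted with the same reference set, including organic acid, histidine and hydrated nickel standards. Oxygen-donor forms that cannot be separated reliably will be grouped.

Fourth, we will estimate the difference in fitted fractions between epidermis and interior, with an uncertainty that treats positions from the same plant as related observations.

Fifth, the overall fraction of each form will be calculated as Σ(c × f) / Σc, where c is the net nickel count rate at a position and f is its fitted fraction. Random positions represent tissue area, so this weighting converts the result into a share of the metal.

If the regional differences are small and within uncertainty, we will report that nickel coordination is uniform across the leaf at the precision of the fits, and give the weighted composition as the leaf-wide estimate.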